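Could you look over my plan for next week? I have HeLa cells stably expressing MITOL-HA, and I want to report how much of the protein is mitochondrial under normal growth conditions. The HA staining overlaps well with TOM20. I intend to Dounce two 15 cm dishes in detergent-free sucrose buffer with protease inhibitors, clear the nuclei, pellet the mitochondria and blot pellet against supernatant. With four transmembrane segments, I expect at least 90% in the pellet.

Put the p97/VCP inhibitor NMS-873 in your lysis buffer, starting at 10 µM. Despite its four transmembrane segments, a substantial share of tagged MITOL can detach during fractionation, so 90% is an unsafe prediction. Continued extraction by p97 is a plausible cause, and protease inhibitors would not stop it.

Homogenize one dish with the inhibitor and the other with vehicle, quickly and on ice. Do not pretreat the cultures, since that blocks real relocation. Clear the nuclei, spin at 3,000 × g, and spin that supernatant at 100,000 × g. Blot equal cell equivalents of input, both pellets and final supernatant for HA, TOM20, PMP70 and LDH.

The released share is the final supernatant signal divided by the sum of the three fractions, which should match the input. A lower share with inhibitor points to release after lysis. The inhibitor's separate benefit is unproven, so if nothing changes, titrate it and see whether release grows as the homogenate stands. Report your staining alongside the blot, because the pellet may understate mitochondrial MITOL even when TOM20 fractionates cleanly.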